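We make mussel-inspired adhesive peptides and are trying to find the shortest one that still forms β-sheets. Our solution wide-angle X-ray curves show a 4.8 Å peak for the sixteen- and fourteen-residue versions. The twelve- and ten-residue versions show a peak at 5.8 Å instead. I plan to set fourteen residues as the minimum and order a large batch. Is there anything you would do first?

Measure amide I infrared spectra of the two shorter peptides before setting that minimum. Use D₂O, remove trifluoroacetate, and match the X-ray samples in concentration, acidity, counterion and age. A strong, narrow band near 1620 cm⁻¹, together with fibrils in cryo-electron microscopy, means they still form β-sheets. Such fibrils can lack the 4.8 Å reflection when they pack differently, so your cutoff may be too high. The 5.8 Å peak could be sheet stacking, despite falling below the usual 8–12 Å, although that assignment remains tentative without diffraction from aligned samples.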